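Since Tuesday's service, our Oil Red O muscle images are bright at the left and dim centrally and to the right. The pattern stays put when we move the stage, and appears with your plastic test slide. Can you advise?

The fault is in the microscope's light path, most likely illumination left misaligned at the service. A pattern that stays fixed and appears on a plastic slide rules out your staining.

Using the test slide, check these in order:

1. Try another filter cube and objective. If only one cube is affected, it probably needs reseating. If only one objective is, check that it is screwed home and clicked into position.
2. Make sure all sliders, shutters and the camera port selector are fully in position. Close the fluorescence field diaphragm, centre it, and reopen it just beyond the field.
3. Look through the eyepieces, if you have them. An even view there points to the camera adapter or an outdated software shading correction, so switch that off and retest.
4. If everything is uneven, check that the light guide or LED is fully seated, or centre the arc lamp following its manual.

If that doesn't fix it, send the engineer your test image and ask for realignment under the service. On a confocal, leave internal alignment to them.

Hold off quantifying images taken since Tuesday. Before adjusting anything, save test slide and dark images at matching optical settings, so you can attempt flat-field correction. Reimage where the dim side has lost droplets, then collect a new reference after the repair.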